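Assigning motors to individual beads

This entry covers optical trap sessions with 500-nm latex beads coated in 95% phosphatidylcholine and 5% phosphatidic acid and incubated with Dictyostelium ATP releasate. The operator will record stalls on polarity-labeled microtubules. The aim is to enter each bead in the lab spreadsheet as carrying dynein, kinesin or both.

Most people would set the bead down once and take a string of minus-directed stalls to mean dynein alone. However, these beads usually keep one direction for a whole placement, and many take the other after release and return.

1. Use washed beads, because motors might be gained or lost in a chamber containing soluble ones.
2. Record the stall direction. However many stalls occur, this is one trial.
3. Raise the bead clear of the microtubule and coverslip to break contact.
4. Turn the trap off briefly and recapture the same bead. Release may let it rotate and present other motors, or lifting may reset a contest between teams. The procedure works in either case.
5. After a few seconds, record on the same microtubule. Expect roughly a quarter of beads to reveal the opposite activity.
6. Repeat for unchanged beads, which may still carry both types. Extra placements strengthen the evidence, though their independence is untested.
7. Enter "both" for beads that pulled both ways. For the rest, enter the motor observed and the number of placements.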